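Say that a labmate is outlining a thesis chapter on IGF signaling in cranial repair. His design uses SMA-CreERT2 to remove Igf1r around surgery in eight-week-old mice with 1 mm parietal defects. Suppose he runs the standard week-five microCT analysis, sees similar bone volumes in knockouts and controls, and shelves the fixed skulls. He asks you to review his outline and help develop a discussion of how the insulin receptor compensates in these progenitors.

The compensation argument assumes that deletion left bone formation intact, which the scans have not shown. About three fifths of new bone in this model is dural, and SMA-CreERT2 scarcely labels that surface. Losses at the sites it does reach can escape pooled microCT. Igf1r may or may not behave that way, and his stored skulls let him find out.

Before cutting, he should commit to outer-surface and leading-edge new bone as the main histological outcomes. He should decalcify the specimens and stain 10 μm sagittal sections from each defect's center with H&E. Guided by cement lines, staining and collagen direction, he can then measure three areas per mouse: new bone overlying the old outer cortex, extending from the cut, and lining the old inner cortex. Surface bone outside the opening counts too. Each area gets its own genotype comparison.

If the targeted sites lose bone, the chapter should describe a local requirement for Igf1r. If they are convincingly unchanged despite recombination, he can raise compensation as a hypothesis. He should do the tracing first and write the discussion from it.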